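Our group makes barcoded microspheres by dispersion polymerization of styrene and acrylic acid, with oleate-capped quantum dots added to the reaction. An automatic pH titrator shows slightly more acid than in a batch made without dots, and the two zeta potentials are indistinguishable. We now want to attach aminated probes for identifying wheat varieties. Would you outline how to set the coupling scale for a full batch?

Base the scale on how much reporter the dot-containing spheres can bind and release. Adding dots during polymerization does not ensure that they are buried. They can still accumulate at the surface, where they probably tie up carboxyls. Their oleate apparently supplies groups accessible to protons but not to larger molecules, which affects a pH titrator just as it does a conductivity measurement. Capacity can also drop without any change in zeta potential.

For rough budgeting, allow one-third to two-thirds of the dot-free coupling capacity. Your route may fall toward the upper end, with swelling nearer the lower. This guidance comes from a single non-crosslinked system and the mechanism is inferred, so determine your own value as follows.

1. Prepare replicate portions of about 5 mg from both batches, with matching tubes that will receive no EDC.
2. Activate for one hour using excess EDC and sulfo-NHS in MES buffer at pH 5.
3. Exchange into phosphate at pH 8 and leave overnight with the pyridyl disulfide amine N-APPA. Include increasing doses to establish a plateau.
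4. Remove all uncoupled reporter by washing.
5. Add TCEP to about 4 mM and allow 45 minutes for 2-thiopyridone release.
6. Sediment the spheres and keep the supernatant. Wash twice, add both washes to it, and note the total volume.
7. Measure this liquid at 343 nm. It must be free of spheres, which both scatter and absorb.
8. Compute nmol/mg as 10⁶AV/(εlm). Here A is blank-corrected absorbance, V is volume in mL, ε is 8,000 M⁻¹cm⁻¹, l is path length in cm, and m is mass in mg.

Multiply the loaded value by your batch mass to obtain the most probe it could carry. DNA will generally reach fewer sites, so try a range of inputs on small aliquots before scaling up. Repeat for each barcode, and use electron microscopy, if available, to see where the dots lie.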